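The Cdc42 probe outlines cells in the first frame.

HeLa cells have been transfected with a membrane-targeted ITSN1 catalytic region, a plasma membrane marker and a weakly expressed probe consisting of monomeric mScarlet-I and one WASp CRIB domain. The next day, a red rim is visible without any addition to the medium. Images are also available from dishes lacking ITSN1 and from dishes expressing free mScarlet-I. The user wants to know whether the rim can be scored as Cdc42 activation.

The probe carries just one CRIB on a monomeric tag. A rim becomes suspect when two WASp CRIBs are linked directly, because that arrangement reaches the membrane in unstimulated cells even with a weak promoter. Nothing is repeated here, and membrane-targeted ITSN1 has been stimulating Cdc42 since it was expressed. Activation is the appropriate reading, and the probe needs no redesign.

To score it, subtract background and use the marker channel to define the plasma membrane. Divide the probe's mean intensity there by its mean intensity in nearby cytosol. Apply the same procedure to similarly dim cells lacking ITSN1 and to cells with free mScarlet-I. Check the marker for folds or rounding, which can brighten an edge. A ratio above both controls supports increased Cdc42 activity, although the probe should not be assumed to distinguish Cdc42 from its closest relatives.

Expect most fluorescence to remain cytosolic, as a lone CRIB relocates modestly. These images have no preactivation frame, so report the ratios rather than a before-and-after depletion.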